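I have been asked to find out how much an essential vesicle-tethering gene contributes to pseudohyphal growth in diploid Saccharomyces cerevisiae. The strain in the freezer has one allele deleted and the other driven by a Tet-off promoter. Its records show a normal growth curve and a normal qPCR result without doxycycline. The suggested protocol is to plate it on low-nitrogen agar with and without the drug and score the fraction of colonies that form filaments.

That protocol treats the drug-free plate as normal, but nobody has checked that for filamentation. The strain lacks one allele, and the other may no longer respond properly to starvation. It could pass both recorded tests and still filament badly. Doxycycline would then have little left to take away, and I would underrate the gene. Above all, I need the wild-type parent in the same assay.

First I will make an add-back, integrating the gene into the Tet-off strain with about 1 kb on either side to supply its promoter and terminator. Since the gene is essential, I will also titrate doxycycline until the transcript falls with little loss of growth.

Next I will plate independent cultures of all three strains on the same batch of agar, with and without drug.

My numbers will be W for the untreated parent, U for the untreated Tet-off strain and R for the repressed strain. I will report U/W for the baseline, R/U for repression and R/W = (U/W) × (R/U) for the total. Should doxycycline shift the parent's score, I will divide R by that fold change.

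The baseline gets interpreted first. A confidence interval tight enough around 1 to exclude a difference I care about would justify the suggested protocol. A low U that the add-back corrects would implicate the gene even if the drug did nothing further. No correction would send me looking for a secondary mutation, a construct effect or a bad add-back.

Finally, I will confirm the result in a second transformant and try untreated cells under heat or cell wall stress. Rescue restores dosage and regulation together, so separating them would take the heterozygous deletion too.

I do not know how often such strains are impaired, and ours may not be. Either way, my total could still be milder than a true null.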